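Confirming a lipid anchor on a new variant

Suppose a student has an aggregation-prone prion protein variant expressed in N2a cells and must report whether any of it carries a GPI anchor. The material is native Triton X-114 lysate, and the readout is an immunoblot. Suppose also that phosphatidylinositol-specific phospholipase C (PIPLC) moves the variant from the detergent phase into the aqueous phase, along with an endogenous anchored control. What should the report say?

Compare the digested detergent phase with its matched enzyme-free sample, because release that depends on PIPLC establishes an anchor.

Some prion mutants in N2a cells remain partly aqueous although they are anchored. When that pool matters, or only the control responds, the material needs denaturation in 3 M guanidine hydrochloride and a washout by phase separation before digestion. Here the native variant already responds, and the question is whether any molecules are anchored. Nothing in the aqueous pool could overturn that answer. The student should omit guanidine and report that anchored variant is present.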